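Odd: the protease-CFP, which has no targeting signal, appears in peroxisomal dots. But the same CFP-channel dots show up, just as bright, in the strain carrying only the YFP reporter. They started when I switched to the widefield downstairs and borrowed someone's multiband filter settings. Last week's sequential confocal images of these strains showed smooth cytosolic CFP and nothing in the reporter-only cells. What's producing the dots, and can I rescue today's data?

The dots are almost certainly peroxisomal YFP leaking into your CFP channel. They appear without any CFP present and arrived with the multiband settings, which probably excite YFP and pass its emission during the CFP exposure. Nothing here suggests that your protease is imported.

To confirm, image the reporter-only strain with a single-band CFP cube (about 436/20 excitation and 480/40 emission). The dots should vanish.

Today's data are probably recoverable if you also captured YFP, nothing is saturated, and the reporter-only images used identical settings.

1. Subtract background from both channels and check that they align.
2. In reporter-only cells, plot CFP-channel against YFP-channel intensity for many dots. The slope is your bleed-through coefficient.
3. Subtract the YFP image multiplied by that coefficient from each CFP image, working in 32-bit.
4. Test the correction on other reporter-only cells. Their dots should disappear without leaving dark holes.

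CFP may also leak into the YFP channel, so image a CFP-only strain and use linear unmixing if it does. Corrected images should serve for overall protease levels, but are too noisy at the dots to judge faint peroxisomal CFP.

If that matters, or the correction fails, repeat with single-band filters or last week's sequential confocal settings. Today's YFP measurements may still be usable if the CFP-only control is blank in that channel.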